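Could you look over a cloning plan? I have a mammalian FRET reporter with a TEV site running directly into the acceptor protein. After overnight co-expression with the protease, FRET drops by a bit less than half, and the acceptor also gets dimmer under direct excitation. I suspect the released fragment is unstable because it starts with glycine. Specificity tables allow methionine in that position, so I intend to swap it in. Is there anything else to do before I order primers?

Keep the glycine, and order primers that insert a charged spacer of about ten residues, such as a FLAG epitope, between the site and the acceptor. Your remaining FRET suggests that most reporter is uncut, probably because the folded acceptor restricts access. When cutting is this slow, methionine at P1′, the position after the cut, can nearly abolish it despite being tolerated in vitro.

1. Measure FRET efficiency E in individual cells, correcting for bleed-through and direct acceptor excitation.
2. Calculate R = E(with protease)/E(without protease). The cleaved fraction is about 1 − R.
3. Titrate the protease plasmid. If R keeps falling and varies widely between cells, cleavage has not plateaued.
4. Compare the original and spacer designs at the same subsaturating dose, since saturation hides differences.
5. Accept a design when a modest dose gives R near zero, little scatter, and a calibrated donor-to-acceptor ratio near one.

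The spacer may also preserve your released acceptor. Evidence that the proteasome causes such losses is preliminary, so check whether an inhibitor restores the signal.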